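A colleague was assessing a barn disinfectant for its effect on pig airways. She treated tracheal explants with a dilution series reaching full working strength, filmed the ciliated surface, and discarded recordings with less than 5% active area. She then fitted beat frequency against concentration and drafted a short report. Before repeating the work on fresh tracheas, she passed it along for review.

The report needs evidence that the explants survived. Dead tissue can register substantial active area and a plausible frequency, because one fluctuating image supplies both. Her filter could therefore make a lethal dilution look mild.

In the repeat, she should follow filming with resazurin and histology on equally sized explants. Viability is 100 × (sample − blank)/(vehicle − blank), with controls from the same pig and run. Explants under 50% that also show cell loss should be listed as cytotoxic and enter neither video fit. This cutoff is only a proposal, which pilot sections should confirm.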